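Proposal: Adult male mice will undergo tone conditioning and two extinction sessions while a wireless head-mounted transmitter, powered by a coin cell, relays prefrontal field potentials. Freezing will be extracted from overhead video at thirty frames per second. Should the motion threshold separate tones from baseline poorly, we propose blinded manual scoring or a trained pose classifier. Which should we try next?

Review: Both alternatives change the judge while leaving the animal and its cargo as they are. A better judge helps only if the states differ visibly, and worn equipment can erase that difference.

Limited evidence indicates that even adult males may support a transmitter on the floor or wall, with the nose lowered or head tilted, probably because it burdens them. That posture fits both rest and freezing. Observers would share the software's confusion, and a classifier would learn their labels. Including the bouts overstates fear, while excluding them removes real freezing.

Please replace this contingency with an advance pilot. Compare full-length, side-view films of habituated, unconditioned mice with and without transmitters. If propping or added immobility appears, move to a lighter, lower, better-centred assembly, and calibrate only once posture is normal. Your last resort should be to score freezing in a separate cohort without transmitters and align the recordings to tones.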